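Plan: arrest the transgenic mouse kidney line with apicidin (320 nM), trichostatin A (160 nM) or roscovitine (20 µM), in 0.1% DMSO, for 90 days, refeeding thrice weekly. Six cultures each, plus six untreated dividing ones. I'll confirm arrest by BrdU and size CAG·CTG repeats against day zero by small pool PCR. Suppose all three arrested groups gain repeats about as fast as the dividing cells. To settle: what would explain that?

The first thing I would weigh is that only your arrested cultures receive DMSO, so the solvent could conceivably drive their expansion. To change the interpretation, though, it would have to supply nearly all the gain and happen to match the dividing cells' rate. At 0.1%, DMSO is generally well tolerated and has no obvious route to such a large effect. A vehicle-treated dividing group would tidy up the rate comparison, but even a solvent effect would still be expansion without replication.

The other possibility is that some cells keep cycling, or that cells with longer repeats survive preferentially. A small cycling fraction could not shift the bulk of the distribution as fast as a fully dividing culture unless it took over, which BrdU checks across the 90 days would reveal. Selection would require substantial cell loss, with the same length preference under both deacetylase and cyclin-dependent kinase inhibition. That is unlikely, and alleles beyond the day-zero range would argue further against it.

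The best explanation is that expansion in this line depends mainly on elapsed time and does not require genome replication. CAG·CTG tracts can form slipped structures when the strands separate during transcription or repair. Mismatch repair proteins, especially MSH2–MSH3 acting with MutL complexes, can process these loops so that local repair synthesis adds repeats, using far too little DNA synthesis to register as S-phase labelling. The same process operating in dividing cells would explain the similar rates. Your result would support replication independence, while confirming mismatch repair as the cause would take something like MSH3 depletion in arrested cells.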